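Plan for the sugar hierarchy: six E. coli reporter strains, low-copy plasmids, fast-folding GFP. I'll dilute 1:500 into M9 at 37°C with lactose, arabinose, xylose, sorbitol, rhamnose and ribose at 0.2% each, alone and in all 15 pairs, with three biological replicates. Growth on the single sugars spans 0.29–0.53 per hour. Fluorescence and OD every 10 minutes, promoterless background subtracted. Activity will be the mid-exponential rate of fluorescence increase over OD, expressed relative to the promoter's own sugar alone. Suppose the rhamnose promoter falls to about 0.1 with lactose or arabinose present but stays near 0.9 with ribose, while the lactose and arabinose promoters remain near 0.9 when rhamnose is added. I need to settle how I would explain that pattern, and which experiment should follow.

If my explanation turned out wrong despite clean controls, where would I have slipped? Promoterless subtraction cannot see global changes in expression, so I would first suspect growth rate. Adding lactose or arabinose speeds growth, altering plasmid copy number and expression capacity. But the single-sugar rates span only about 1.8-fold, and the mixtures should not be much faster than the best sugar. I am also measuring GFP production per OD, so dilution by growth does not directly lower the number. Global effects might contribute up to roughly twofold, whereas I need tenfold. They are very unlikely to have created this ranking.

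The other blind spot is that the reporter cannot tell me why it is off. Better carbon sources lower cAMP, and the rhamnose system should be especially sensitive because CRP acts at both rhaSR and rhaBAD, while induction of the transporter adds positive feedback. However, reduced rhamnose entry or cross-regulation by another sugar's regulator could give the same output. Two different sugars having the same effect favours a shared signal, although it does not prove one. This affects my choice of follow-up, while leaving the hierarchy intact.

I would therefore read the pattern as a real, asymmetric hierarchy, with lactose and arabinose above rhamnose and ribose unable to suppress it. The likeliest explanation is that the preferred sugars lower CRP-cAMP activity below what the rhamnose system needs, while still satisfying their own promoters. Next I would titrate cAMP, from zero to roughly 10 mM, into the suppressing mixtures and the single sugars, running a CRP-dependent reporter and a constitutive reporter alongside. I expect rhamnose promoter activity to recover, with a higher CRP requirement than the lactose or arabinose promoters. If CRP activity is restored and it stays off, I would turn to rhamnose uptake and direct cross-regulation.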